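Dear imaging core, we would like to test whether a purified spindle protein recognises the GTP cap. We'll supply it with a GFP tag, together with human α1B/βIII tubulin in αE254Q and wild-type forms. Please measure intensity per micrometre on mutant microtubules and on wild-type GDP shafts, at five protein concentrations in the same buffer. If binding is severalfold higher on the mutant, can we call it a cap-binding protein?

Thank you for the details. Your comparison assumes that changing one residue throughout a polymer alters only the property you meant to alter. But subunits in a lattice constrain one another, and a faint bias shared by all of them probably grows into a different overall shape.

Besides holding GTP, pure αE254Q microtubules are curved and frequently have 12 protofilaments. Some microtubule-binding proteins respond to curvature or protofilament number, so yours could favour this surface without favouring native caps. You could conclude only that it prefers Q microtubules. Equal binding would be ambiguous too, because Q is expanded by just 0.8 Å per dimer, against 1.7 Å in the best mimic, which might be too little for a protein that reads spacing.

Conservative as it is, Q cannot represent the cap unaided, so please send αE254N as well. We would start from 20% Q and 80% N, at 10 µM total with 1 mM GTP, and vary Q between 5% and 30% to obtain straight filaments with wild-type growth speed and even EB3 coverage. We would then verify nucleation by turbidity and look for mostly 13 protofilaments by electron microscopy. A preference for that validated mixture would support cap recognition, though you should report the affinity as the mimic's, since even the mixture binds EB3 about three times more tightly than native ends do.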